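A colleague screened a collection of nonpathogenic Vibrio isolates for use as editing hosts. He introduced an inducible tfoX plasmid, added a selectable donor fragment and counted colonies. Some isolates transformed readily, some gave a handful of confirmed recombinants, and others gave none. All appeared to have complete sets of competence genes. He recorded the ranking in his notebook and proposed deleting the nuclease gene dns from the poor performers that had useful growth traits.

The ranking is premature because it tests only one of two competence regulators. TfoX removes the need for chitin, but comEA, comEC and comM also require QstR, whose expression often depends on quorum sensing. That dependence differs even among close relatives. A capable host can therefore look a hundredfold worse than it is, and checking takes only a different plasmid. He should do this before making deletions.

1. Clone qstR after tfoX in a single inducible operon. Genes from another Vibrio can serve, but qstR without tfoX yields very little.
2. Give every isolate, including a strong control, each of three plasmids: empty vector, tfoX and tfoX-qstR. Use 300 ng of donor with strain-matched 3 kb arms throughout.
3. Calculate resistant colonies over viable cells, and compare replicates logarithmically. Record blank plates as below one divided by the viable cells screened.
4. Look hardest at the isolates that gave a handful of recombinants. A large increase there points to limiting QstR. Strong isolates should gain little, and those giving nothing may well stay negative.
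5. Where transformation stays weak, introduce a LuxR-responsive fluorescent reporter. Dim dense cultures suggest cells locked in the low-density state, even with intact regulator genes. Deleting luxO can restore signaling and greatly improve transformation, whereas spent medium may not restore the signal. Skip this deletion if quorum sensing works, and recheck growth and production if it is made.
6. For remaining failures, measure competence transcripts with and without inducer. Widespread failure to induce favors changing hosts. Normal induction makes donor degradation by Dns the next suspect.
7. Before multiplex editing, measure how often an unselected edit accompanies the marker under the best condition.

Support for both rescues is narrow, and neither has been shown to outperform dns deletion. A gain also only implies low native QstR. His own side-by-side frequencies should settle each isolate's prospects.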